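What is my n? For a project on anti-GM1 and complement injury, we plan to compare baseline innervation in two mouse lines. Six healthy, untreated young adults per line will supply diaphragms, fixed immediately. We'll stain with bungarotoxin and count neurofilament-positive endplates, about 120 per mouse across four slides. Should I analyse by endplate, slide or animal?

Best answer: First check the count itself, since it uses a stain as proof of a structure. If the structure can collapse and leave stainable remains, such counts run high. That is the trouble six hours after anti-GM1 and complement, when fragmented terminals still register as neurofilament-positive.

It takes an injury, and time for breakdown, to create that debris. Your mice get no antibody and their tissue is fixed at once, so you have neither. The ordinary count suits your question.

Analyse by animal, because endplates and slides from one mouse aren't independent. Pool the four slides, calculate each mouse's percentage of positive endplates, and compare the lines with an n of six each.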